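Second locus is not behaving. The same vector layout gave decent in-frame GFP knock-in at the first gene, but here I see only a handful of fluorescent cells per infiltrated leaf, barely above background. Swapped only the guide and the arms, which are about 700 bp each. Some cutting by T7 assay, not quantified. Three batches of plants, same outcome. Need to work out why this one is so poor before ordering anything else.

My best bet is weak cutting, since T7 only shows that some occurs. I'll check these in order:

1. I'll quantify indels at both loci from existing DNA by amplicon sequencing or Sanger deconvolution. If this guide is much weaker, I'll test two or three others, ideally cutting within 20 bp of the insertion point.
2. The gene may be too weakly expressed in leaves to show GFP. I'll compare transcript levels and run junction PCRs with primers outside the arms, including a no-guide control. Comparable junction levels would mean changing the readout.
3. I'll check the donor for frame, a surviving guide site, mismatches to my plants and GFP placement relative to targeting signals, and rebuild if needed.

If everything passes, I'll try a geminiviral replicon, with locus one alongside. For a Cas9-released donor, an inward-facing U6 promoter outside one arm may also raise knock-in. I'd test right and left separately, since only one may help.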